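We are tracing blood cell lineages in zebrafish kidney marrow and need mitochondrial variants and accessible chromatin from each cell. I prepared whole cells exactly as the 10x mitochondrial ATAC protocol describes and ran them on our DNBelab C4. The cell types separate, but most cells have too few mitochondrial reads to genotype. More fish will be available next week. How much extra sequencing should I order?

Change the fixative before buying reads. That protocol uses formaldehyde, which recovers mitochondrial DNA poorly on C4, perhaps because crosslinks block amplification in the droplets. Give fresh, washed cells 10 minutes on ice in 1 mL of precooled absolute methanol, which forms no crosslinks. Wash in cold PBS, then permeabilize them whole with 0.1% NP-40, without Tween-20 or digitonin. The mitochondrial share can rise severalfold, with better transcription start site enrichment too. Evidence is limited and yield depends on cell type, so check both measures in a small zebrafish pilot.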